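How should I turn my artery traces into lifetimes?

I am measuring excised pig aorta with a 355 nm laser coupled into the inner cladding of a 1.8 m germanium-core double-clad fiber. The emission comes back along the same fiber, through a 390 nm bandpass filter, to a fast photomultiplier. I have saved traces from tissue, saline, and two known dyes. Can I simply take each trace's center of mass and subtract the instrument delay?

Best answer: Crop the traces first, because your fiber also fluoresces within that passband. With cladding excitation, its glow originates mostly at the launch end. You should therefore see a burst, a valley, and then the aorta's pulse about 18 ns later, since the round trip takes 10 ns per meter. If the burst holds a tenth of the area, including it shortens your answer by about 1.8 ns.

Plot saline over tissue to find the pulse unique to tissue. Keep everything from the valley through five to seven lifetimes of its decay, and remove the constant baseline. From that signal I(t), calculate τ = ΣtI(t)/ΣI(t) − t₀. Choose t₀ so that one dye, processed identically, returns its known lifetime, and test it with the other.

This has had little testing across instruments, so confirm that saline is flat in your window, the burst is unsaturated, and τ holds steady as you withdraw the tip. If saline is still decaying there, subtract it or use a longer fiber.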